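A stronger PGP9.5 band from an injured mouse heart looks like nerve growth, since PGP9.5 is a standard nerve marker. But heart muscle makes most of that protein, and makes more after infarction, so the band can rise while nerves disappear.

Likewise, the dye QUMA-1 picks out four-stranded RNA in human cells, yet in fixed malaria parasites much of its glow comes from DNA. In both cases, something unexpected carries the label, and its contribution is credited to the target.

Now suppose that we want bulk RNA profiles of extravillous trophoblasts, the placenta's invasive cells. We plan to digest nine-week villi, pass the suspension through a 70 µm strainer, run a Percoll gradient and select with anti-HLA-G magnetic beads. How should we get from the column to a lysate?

One marker decides what enters our tube, and anything else that it retains will be averaged in. Our equivalent of heart muscle, or parasite DNA, is the syncytiotrophoblast covering the villi. Digestion breaks it into multinucleated fragments, whose RNA would make our cells seem richer in hormone transcripts than they are.

Those fragments get through straining, Percoll and HLA-G selection. Their weak HLA-G staining probably explains the capture, although trapping may contribute. So keep the eluate on ice and examine an aliquot by bright field with Hoechst. Look for bodies 25–80 µm across with 5–15 nuclei. Spread the suspension thinly, separate them from the small, mononucleated cells with a micropipette, and recount before you lyse.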